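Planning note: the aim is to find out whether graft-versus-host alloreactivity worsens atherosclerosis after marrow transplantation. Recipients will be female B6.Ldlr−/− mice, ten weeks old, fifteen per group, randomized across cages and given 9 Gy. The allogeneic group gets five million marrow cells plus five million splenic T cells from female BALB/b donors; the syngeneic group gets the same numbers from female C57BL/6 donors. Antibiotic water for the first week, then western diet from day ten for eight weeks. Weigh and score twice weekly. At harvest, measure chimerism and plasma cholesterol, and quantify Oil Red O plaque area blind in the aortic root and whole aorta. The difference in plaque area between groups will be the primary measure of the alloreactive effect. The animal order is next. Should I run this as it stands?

We should first see whether this pairing gives us the disease we want. BALB/b and B6 share H-2b but differ at minor histocompatibility antigens, so we can expect graft-versus-host disease with a reasonable chance of survival to harvest. Everyone is female, which removes H-Y, and irradiation, antibiotics and diet are matched. Both donors supply LDL receptor positive marrow, so that doesn't separate the groups either.

Sick mice may eat less or absorb less fat, lowering cholesterol and hiding an inflammatory effect on plaque. That matters for interpretation, but it is a consequence of alloreactivity, and our weights, scores and cholesterol will help us recognize it. Chimerism will likewise reveal poor engraftment.

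Now let's suppose engraftment is perfect and ask who builds the plaque. Its macrophage foam cells will come largely from the donor, so one group makes lesions with BALB cells and the other with B6 cells. Sharing the MHC leaves the rest of those genomes different. The BALB background is much more resistant to atherosclerosis than B6, and the strains differ in macrophage activation and T helper bias. We don't know how much of that resistance would transfer with marrow here, but it could change plaque area with no alloreactivity at all. A real worsening might be cancelled or even look like protection, though results on this donor effect differ between labs. None of our measurements could untangle this, because every mouse with an alloreactive graft also has BALB blood cells.

We therefore need to know what each marrow does without the T cells that drive the disease. If we use T cell depleted marrow throughout, we can give each donor strain's marrow with or without its splenic T cells. The BALB/b pair then shows the effect of adding alloreactive T cells on a fixed marrow background, and the B6 pair shows the effect of adding T cells as such.

I'm confident the two-group comparison can't isolate alloreactivity, although the size of the bias is unknown. Let's order for those four groups, sized for an interaction test, and make our primary measure the plaque change from adding T cells with BALB/b donors minus the corresponding change with B6 donors.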